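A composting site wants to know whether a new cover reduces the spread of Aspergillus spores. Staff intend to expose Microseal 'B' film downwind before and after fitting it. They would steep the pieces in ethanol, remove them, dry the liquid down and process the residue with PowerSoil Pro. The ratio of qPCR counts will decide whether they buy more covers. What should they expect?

**Would negative readings show that the cover works?**

No. Limited evidence shows that this preparation can lose the entire signal from loaded film, leaving the ratio meaningless.

**Which preparation gives a better basis for the purchase?**

Bead-beat the film itself in the kit's lysis solution, then purify. Recovery can approach that of film-free spores, though the fraction recovered outdoors is unestablished.

**Could they substitute another tape that survives beating?**

Survival does not demonstrate recovery, and some adhesives fail. They should spike it with known spores first and require recovery within about twofold of film-free controls.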